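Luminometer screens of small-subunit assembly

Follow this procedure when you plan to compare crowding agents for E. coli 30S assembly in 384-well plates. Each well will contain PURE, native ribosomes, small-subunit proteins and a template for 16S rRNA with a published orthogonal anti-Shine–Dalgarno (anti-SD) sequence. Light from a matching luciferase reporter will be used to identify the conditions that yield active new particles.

1. Begin without engineered rRNA. Run triplicates of the orthogonal and normal-SD luciferase reporters with native subunits at screening concentration, plus a no-30S blank. Light alone does not prove assembly: wild-type leak in PURE differs among labs, spanning undetectable levels to about a tenth of normal expression.

2. Retain a pair that reads at blank level here and lights up with matched subunits. The second requirement excludes a reporter that is simply dead.

3. For a leaky pair, consider replacing the standard strong SD and the engineered anti-SD with their complements. This gives roughly fourfold less leak with reconstituted E. coli 30S and sfGFP in PUREfrex 2.0. Add bS1, starting at 0.5 µM, since signal depends strongly on it.

4. Put the replacement through steps 1 and 2, because its advantage is not established with luciferase or against native subunits.

5. Tolerate engineered subunits reading ordinary messages. Detection only needs native ribosomes to ignore the reporter.

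6. Fill the screening plate using the pair that passed, even if a leaky one is brighter.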